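When a signal requires something beyond the activity being tested, real positives can go unrecorded.

The yeast two-hybrid test, for example, reports binding between proteins as growth. The partners must also survive long enough to signal, and one that the cell rapidly destroys can appear not to bind, probably because it is too scarce.

Likewise, a settling test for bacterial stickiness requires suspended cells to meet and form clumps heavy enough to sink. A protein that holds cells together only once they are packed scores nothing. Both tests confuse a missing consequence with a missing interaction.

**Worked case**

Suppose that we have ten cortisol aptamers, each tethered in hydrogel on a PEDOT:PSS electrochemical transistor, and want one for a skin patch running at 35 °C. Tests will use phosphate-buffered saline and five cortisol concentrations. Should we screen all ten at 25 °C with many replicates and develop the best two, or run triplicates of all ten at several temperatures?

Here too, binding is insufficient. As the yeast needs a lasting partner and the bacteria need sinking clumps, the transistor probably needs the DNA layer to change thickness, since cortisol carries no charge. An aptamer already in its binding shape at 25 °C could be silent, and would be discarded. Unlike the other tests, this one can also reverse: the same aptamer can lower the output when cool and raise it when warm.

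Take the second course. Screen at 18, 21, 25, 30, 35 and 37 °C with a nonbinding-strand control, allowing about 15 minutes per concentration. Keep reproducible, dose-dependent responses in either direction, and establish the chosen aptamer's sign and calibration at 35 °C in the intended medium.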